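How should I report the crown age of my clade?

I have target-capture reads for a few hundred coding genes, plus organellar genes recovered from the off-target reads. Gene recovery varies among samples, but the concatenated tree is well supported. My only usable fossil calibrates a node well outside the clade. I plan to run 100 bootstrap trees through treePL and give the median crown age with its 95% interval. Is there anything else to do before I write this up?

Best answer: Yes. Rebuild the matrix in several ways and date each version. Whether you resample sites or genes, all your replicates share one history of assembly, alignment and filtering, so their interval cannot reveal what those choices did.

With depths in substitutions per site, crown age ≈ calibration age × crown depth / calibrated node depth. Processing that mainly affects distant outgroups or patchy samples alters that ratio. The age can move by tens of percent, sometimes by more than half, while the backbone stays put.

The first three steps matter most.

1. Make at least two defensible alignments of the same loci and samples, one of them codon-aware. If you are revisiting an earlier analysis, reproduce its pipeline too.
2. Filter each at three completeness levels suited to your recovery, such as 15%, 50% and 80% of genes per sample. Keep the taxa that define the crown and calibrated nodes.
3. For every matrix, estimate fresh branch lengths, cross-validate smoothing and date the bootstrap trees under the same calibration.
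4. Date each organellar genome on its own, and be wary of slow, patchily recovered mitochondrial genes.
5. If intervals fail to overlap, compare depth ratios, examine outgroup alignments and long terminal branches, and alter one processing step at a time. Repeat on shared taxa, since filters also change sampling.
6. Try other calibration ages and clock models on the preferred, youngest and oldest versions.
7. Tabulate all ages and intervals, choosing your preferred one by data quality. Lead with the spread across defensible analyses, labelled as a sensitivity range. It is not a 95% interval.

Evidence on the typical size and direction of these shifts is thin, so there is no correction factor, and only your own runs will tell you. Calibrations tightly bracketing the crown should limit the movement, but you do not have those.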